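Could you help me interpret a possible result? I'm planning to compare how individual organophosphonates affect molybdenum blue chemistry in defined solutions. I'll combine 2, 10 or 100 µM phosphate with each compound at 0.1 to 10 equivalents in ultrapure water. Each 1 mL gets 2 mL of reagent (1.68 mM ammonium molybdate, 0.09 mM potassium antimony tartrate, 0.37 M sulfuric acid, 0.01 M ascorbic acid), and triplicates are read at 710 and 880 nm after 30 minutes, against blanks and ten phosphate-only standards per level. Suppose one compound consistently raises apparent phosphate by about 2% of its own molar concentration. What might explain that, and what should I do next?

Molybdenum blue forms when orthophosphate assembles with molybdate in acid and the complex is reduced by ascorbate. An intact phosphonate cannot form the same complex, and its C–P bond generally survives these mild conditions. An excess that tracks the compound's concentration at every phosphate level therefore most likely means that the stock contains about 2 mol% orthophosphate. Slight breakdown during the assay is the next candidate.

Calcium, magnesium or iron might alter the behaviour in natural samples, but you are comparing defined solutions, and your standards share the same water. Ultrapure water is the right medium for that question.

Next, run a dilution series of the compound without added phosphate. A 100 µM solution should read as roughly 2 µM phosphate, with the same 710/880 nm ratio as the standards. Follow the colour for an hour or two: existing phosphate will plateau alongside the standards, whereas continuing breakdown will keep adding colour. Finally, check a concentrated, unacidified stock by quantitative phosphorus-31 NMR. If it contains the matching orthophosphate, subtract a compound-only blank or use purer material.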